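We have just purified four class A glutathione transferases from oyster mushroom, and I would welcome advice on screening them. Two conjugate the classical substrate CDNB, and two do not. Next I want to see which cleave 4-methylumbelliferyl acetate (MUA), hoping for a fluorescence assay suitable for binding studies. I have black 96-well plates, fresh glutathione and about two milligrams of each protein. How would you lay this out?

Give all four proteins two independent tests, one with 5 mM glutathione and one with none. It is tempting to treat the latter as a negative control, but enzymes of this class can process MUA slowly without the thiol. Adding it may increase turnover severalfold to hundreds of times, or erase the signal altogether. Failure with CDNB does not exclude a protein.

Fill wells with 200 µL of 30 mM Tris-HCl, pH 8.0, containing 2 µM enzyme and 200 µM MUA. Pair each condition with protein-free wells, because glutathione raises background cleavage. Collect readings at one-minute intervals for an hour, using 355 nm excitation and 460 nm emission. A protein passes if its initial slope is clearly above the corresponding background in either test.

Confirm that product surpasses 2 µM and that a mock purification is inactive. Few species have been examined, so titrate glutathione if yours appear suppressed. Then fit kinetics across 10–800 µM MUA under both conditions, and detect ligand binding through inhibition of the glutathione-free rate.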